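Reading quickly, I would have picked overnight digestion as the best way to cut up protein aggregated on beads, since it leaves the fewest missed cuts. Yet it identifies fewer proteins than a short, hot protocol, possibly because the aggregates stay inaccessible at room temperature. The quality score describes only what came off. I take from this that the reachable part of a sample can look excellent while the rest goes unmeasured.

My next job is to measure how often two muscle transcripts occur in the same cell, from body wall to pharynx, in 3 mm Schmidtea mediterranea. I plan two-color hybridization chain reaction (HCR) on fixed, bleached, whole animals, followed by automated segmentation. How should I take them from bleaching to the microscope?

I'm again asking a reagent to work right through a compact mass, where the inside tends to get least. My probes stand in for the enzyme, and the worm for the aggregate. A handsome projection dominated by body wall could be my misleading score, while faint pharyngeal cells lose their weaker transcript and get called single-positive.

The bead remedy doesn't tell me what to use, so I need the planarian facts. Proteinase K gets label deeper but hardly brightens cells. DEEP-Clear S1 solution does both markedly, probably by loosening the tissue, and digestion adds nothing further. I'll give S1 for 30 minutes at 37°C after bleaching. I'll wash probes out at 23°C instead of 37°C, for about three times the signal, and check specificity against a biological negative. Scale S4 eliminates HCR fluorescence, so I'll mount in ProLong Glass, then plot cell intensity against depth before scoring overlap.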